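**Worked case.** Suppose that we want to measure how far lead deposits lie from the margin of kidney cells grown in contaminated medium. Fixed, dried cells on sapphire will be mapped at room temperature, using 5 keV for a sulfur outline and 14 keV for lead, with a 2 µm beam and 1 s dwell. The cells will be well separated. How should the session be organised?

**Solution.** Assigning a deposit to the wrong cell is no concern with such spacing. Each distance, however, has its two ends measured in separate exposures. Whenever a probe can deform its subject, such a distance includes any movement that the probe has caused.

A 5 keV scan can shrink even a fixed, dried cell, probably through radiation dose. Deposits mapped afterwards would have retreated from the recorded margin and would seem too deep. Substrate fiducials cannot correct this, since the substrate keeps its size.

Therefore finish every 14 keV map, with full spectra, before exposing those cells at 5 keV. Focus on spare cells, and record the outlines last, with the shortest adequate dwell. Because findings differ between laboratories, test for shrinkage with photographs before and after, and compare each sulfur edge with the first scan's zinc edge. Where they differ by more than about a beam width, measure from the zinc edge or the initial photograph.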